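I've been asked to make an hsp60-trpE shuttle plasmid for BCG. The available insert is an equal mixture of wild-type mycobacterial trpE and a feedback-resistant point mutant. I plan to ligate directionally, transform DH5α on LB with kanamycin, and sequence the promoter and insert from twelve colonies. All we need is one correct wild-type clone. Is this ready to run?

Some of these plasmids will make an enzyme constantly, with no feedback to restrain it. That can disturb a host's metabolism enough to remove those clones from the plate. Feedback-resistant trpE behind hsp60 can indeed fail altogether in DH5α, probably from toxicity, even on rich medium without its partner subunit. If I wanted the mutant, I'd electroporate the ligation directly into BCG and verify it there.

But I want the wild type, which does clone in DH5α. Each transformant will ordinarily receive one plasmid, so losing those with the mutant won't cost me those with the normal gene. My colonies may badly misrepresent the starting mixture, but I'm not measuring its proportions, and the planned sequencing will identify the clone I need. I'll run the plan as written.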